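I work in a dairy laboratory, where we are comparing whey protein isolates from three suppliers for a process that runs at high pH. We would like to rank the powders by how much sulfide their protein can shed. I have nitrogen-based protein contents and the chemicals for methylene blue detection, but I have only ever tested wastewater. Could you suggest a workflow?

Most people would first warm the powder briefly in NaOH, perhaps with ascorbate to help reduce the sulfur. That risks low, erratic numbers. Short heating can leave release unfinished, NaOH is less repeatable than trisodium phosphate, and ascorbate substantially lowers the yield in NaOH at 80 °C. The alkali needs no such help.

1. Dissolve each isolate to 10 mg protein per mL and take 50 µL.
2. While it is still unheated, add trisodium phosphate (100 µL, 0.4 M), SDS (50 µL, 0.5 M) and zinc acetate (15 µL, 10%), and nothing else.
3. Seal and agitate at 95 °C for 45 minutes.
4. Spin down the zinc precipitate, rinse it three times in phosphate-buffered saline, and develop the dye.
5. Quantify at 663 nm using standards and blanks treated alike, and rank by µmol of alkali-labile sulfur per gram of protein.

These conditions rest mainly on albumin, so verify them for whey. Look for a plateau across 30, 45 and 90 minutes, and add known albumin to each isolate to check recovery.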